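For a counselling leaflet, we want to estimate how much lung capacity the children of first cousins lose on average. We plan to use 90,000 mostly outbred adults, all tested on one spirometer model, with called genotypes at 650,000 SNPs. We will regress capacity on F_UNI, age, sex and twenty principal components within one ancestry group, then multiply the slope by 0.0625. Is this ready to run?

Population structure is the usual objection, but your single ancestry group and principal components deal reasonably with that. My concern is that you will read the slope of a proxy as the slope of the cause. When a proxy also varies for irrelevant reasons, people are spread along the horizontal axis with no matching change in outcome, and the line flattens.

Inbreeding depression probably comes mostly from rare recessive variants, whereas F_UNI also responds to chance homozygosity at common SNPs. In outbred people, chance can supply much of its variance. If it supplies half, your leaflet could quote half the real loss.

Base the figure on F_ROH, the genome fraction in runs of homozygosity over 1.5 Mb, within which untyped rare variants are homozygous too. Call runs in PLINK from unimputed, unpruned SNPs with minor allele frequency of at least 5%, and divide each person's total kilobases by 3,000,000. Results differ between laboratories, so check by fitting both measures together, where F_ROH should carry most of the effect. If it does, apply your 0.0625 to the slope from F_ROH and your covariates alone.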